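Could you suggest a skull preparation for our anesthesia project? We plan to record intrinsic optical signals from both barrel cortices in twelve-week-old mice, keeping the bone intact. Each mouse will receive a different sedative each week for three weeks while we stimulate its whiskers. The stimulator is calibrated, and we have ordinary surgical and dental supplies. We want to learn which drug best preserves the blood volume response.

Most people would reach for superglue or methacrylate cement, but these set spontaneously and often leave permanent blind spots. Use UV-curing NOA61, which lets you correct flaws first. Put a drop on dry bone, lower a coverslip, fill from its edges and remove every bubble under magnification. Then shield the eyes and cure just until solid.

Skip EDTA, which does not measurably improve vessel visibility, and urea/detergent, whose benefit usually fades within weeks. Success differs among labs, so photograph pilot windows weekly to confirm that both barrel fields stay visible.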